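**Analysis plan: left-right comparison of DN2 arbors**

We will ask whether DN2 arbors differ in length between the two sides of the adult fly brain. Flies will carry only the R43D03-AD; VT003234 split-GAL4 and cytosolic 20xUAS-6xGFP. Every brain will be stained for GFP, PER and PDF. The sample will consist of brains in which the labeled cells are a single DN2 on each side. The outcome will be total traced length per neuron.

**Assignment of fibers.** Labeled branches will be assigned directly to the DN2 from which they extend. Provisional assignment would be necessary if we relied on cry-GAL80 to trim a broad clock driver, because CRY-positive groups can survive that subtraction in adult brains and add their own fibers. Our genotype involves no repression step, and the counterstain identifies the labeled cells in every brain analyzed. We therefore need no comparison with and without GAL80, and no removal of other neurons' arbors.

**Imaging and tracing.** This split line is weak but traceable with the chosen reporter. Both sides will be imaged with identical settings. An analyst unaware of side will follow each neuron from its cell body through the stack and sum its segment lengths. Brains with torn tissue or incomplete stacks will be excluded before side is revealed.

**Statistics.** Each brain will contribute one difference, calculated as left length minus right length. We will report the mean difference and its 95% confidence interval, and interpret it as a comparison of the labeled DN2s.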